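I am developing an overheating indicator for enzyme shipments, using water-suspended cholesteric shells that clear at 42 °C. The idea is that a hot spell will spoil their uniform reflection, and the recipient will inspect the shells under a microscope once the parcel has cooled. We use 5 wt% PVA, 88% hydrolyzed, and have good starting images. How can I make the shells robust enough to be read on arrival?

Most people would try longer PVA chains, but at 88% hydrolysis those still leave shells liable to burst seconds after cooling from isotropic to cholesteric. Your indicator must make exactly that transition.

Use 5 wt% PVA of at least 98% hydrolysis on both sides of the shell, dissolving it at 90–95 °C. This also removes most or all of the anchoring change just below clearing.

Support for other mixtures is thin, so warm a sample past 42 °C, cool it, and compare intact counts before shipping any.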